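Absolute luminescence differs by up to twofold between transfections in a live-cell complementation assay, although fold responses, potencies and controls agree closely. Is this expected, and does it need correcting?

Yes, a twofold difference between transfections is normal, and it needs no correction beyond your usual normalization. Absolute luminescence depends on cell number, expression of both fragments, substrate age and temperature. Agreement in fold responses, potencies and controls shows that the assay is behaving consistently.

For analysis, I would do the following:

- Divide each well by its own pre-stimulation baseline, then by the matched vehicle trace, which accounts for differences in brightness and for substrate decay.
- When comparing constructs or ligands, express responses as a percentage of a reference maximum on the same plate.
- Treat each independent transfection as one replicate, and run statistics on normalized responses and pEC50 values rather than pooled raw counts.

There is no need for a cotransfected normalization reporter, which would add noise of its own. If you want steadier counts, use one DNA master mix, seed at a consistent density, and keep the time from substrate addition to reading fixed, with the plate already at reading temperature.

Keep the raw baselines on record, because normalization can hide constitutive activity or a construct that always expresses poorly. I would only investigate if counts approached background or detector saturation, declined steadily over successive experiments, or began to track with fold response or potency. As things stand, you can combine the normalized experiments and carry on.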